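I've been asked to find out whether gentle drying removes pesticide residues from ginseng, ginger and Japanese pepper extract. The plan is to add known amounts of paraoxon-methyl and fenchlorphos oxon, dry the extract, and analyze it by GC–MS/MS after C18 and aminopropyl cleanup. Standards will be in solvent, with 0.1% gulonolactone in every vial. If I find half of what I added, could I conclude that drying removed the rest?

I'd be inferring removal from missing signal, with a complex sample on one side and a clean reference on the other. Anything in the sample that dampens detection gets counted as removal. Dye adsorption tests have this weakness: material shed by oxidized biochar shifts the dye's spectrum, so dye still in solution is probably credited to the sorbent.

Here the herbal constituents could hide the residue, and the dryer would get the credit. Although oxons are supposed to be enhanced by matrix, these two can read about half in this preparation, even with gulonolactone in samples and standards. The protectant helps other compounds, but may suppress these when matrix is present. So my whole apparent effect could arise with nothing removed.

I'll dry some blank extract too, and spike portions before extraction and after cleanup. Comparing those with solvent standards in triplicate, with and without protectant, should separate preparation losses from suppression. Then I'll quantify against standards in the dried matrix, requiring 70–120% recovery of an independent spike before attributing any loss to drying.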